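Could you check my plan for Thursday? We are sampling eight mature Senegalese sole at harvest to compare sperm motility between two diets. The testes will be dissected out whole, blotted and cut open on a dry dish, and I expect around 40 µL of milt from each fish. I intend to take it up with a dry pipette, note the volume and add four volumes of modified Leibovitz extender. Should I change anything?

A hasty verdict would wrongly fault your dry pipette. Dry collection costs motility when sole are stripped, because urine joins the milt at the pore and appears to activate the sperm while you measure. That is when you should draw milt straight into a syringe already holding extender. Your milt comes directly from dissected testes and never meets urine, so go ahead as planned. Collect it, note the volume and promptly add four volumes of extender, or 160 µL for 40 µL. Chill the samples and read both diet groups after the same interval.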